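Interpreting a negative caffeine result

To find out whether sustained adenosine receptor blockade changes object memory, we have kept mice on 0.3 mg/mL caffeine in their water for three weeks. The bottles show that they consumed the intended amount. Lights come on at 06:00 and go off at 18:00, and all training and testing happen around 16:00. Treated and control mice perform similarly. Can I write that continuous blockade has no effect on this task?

That sentence would claim continuous blockade in mice that may have had hardly any caffeine on board during testing. Mice drink mostly at night, and their caffeine half-life is roughly an hour. Your bottles establish only daily consumption.

Estimate the fraction remaining as 0.5^(hours since drinking ÷ half-life). Just five hours without a drink leaves about 3%, and you test ten hours into the light phase. Occasional sips, active metabolites and lasting receptor changes complicate this, so the calculation alone cannot prove that the effect disappeared.

To check, measure plasma caffeine and its active metabolites at 06:00, 16:00 and 18:00 in separate mice of both sexes, early and late in treatment. Morning blood alone would conceal the gap.

If afternoon levels are low, switch to continuous delivery or a longer-acting antagonist, then verify levels again. Avoid simply adding more caffeine, which increases nighttime stimulation while buying little extra time. Check locomotion too, since it affects object exploration. For now, report that you detected no effect of caffeinated water on late-afternoon performance.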